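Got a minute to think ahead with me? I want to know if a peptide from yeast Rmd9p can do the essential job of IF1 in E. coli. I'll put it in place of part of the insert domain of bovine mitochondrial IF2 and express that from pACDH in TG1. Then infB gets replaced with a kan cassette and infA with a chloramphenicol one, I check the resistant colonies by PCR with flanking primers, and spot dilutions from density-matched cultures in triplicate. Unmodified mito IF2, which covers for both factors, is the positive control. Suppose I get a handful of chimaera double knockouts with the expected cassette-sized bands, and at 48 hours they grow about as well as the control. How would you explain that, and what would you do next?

The obvious explanation is that the chimaera covers for both IF2 and IF1, as unmodified mito IF2 does.

A surviving copy of infA would undo that, and selecting for loss of an essential gene does enrich for duplications. But spontaneous duplications usually span many kilobases, while infA is only about 220 bp. A second copy would carry your primer sites with it and give a short, readily amplified wild-type band alongside the cassette band. To hide, it would have to move without a primer site and remain expressed, which is far rarer and unlikely across several independent colonies.

Next I'd measure growth rates in liquid, then find out what the peptide contributes by deleting it, scrambling it and mutating its conserved residues in the same construct. Variants that still replace infB but no longer allow loss of infA would tie the IF1 activity to that sequence.

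With only cassette-sized bands, the straightforward reading holds: these are true double knockouts, and your chimaera supplies IF1's essential function.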